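A conventional temperature treatment can preserve most of a sample and still ruin the part that matters. That is the thread in my reading today. Mavirus-like virophages, small viruses that need a giant virus to multiply, reportedly lose infectivity when frozen as free particles. The reason is unknown, and the workaround is to freeze host cells that carry them.

Heat does something comparable in mosquito feeding. A meal made with unheated plasma raises transcripts from the insects' resident bacterium, Wolbachia, while one made with heated plasma doesn't, so a real response to blood goes unseen. I see no common mechanism, only a common assumption that treated equals fresh.

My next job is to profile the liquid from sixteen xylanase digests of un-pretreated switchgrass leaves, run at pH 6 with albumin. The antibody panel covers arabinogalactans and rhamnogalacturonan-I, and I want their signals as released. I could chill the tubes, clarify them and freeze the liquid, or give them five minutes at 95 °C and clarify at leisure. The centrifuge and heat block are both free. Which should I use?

Either route makes my liquid a treated sample, like the stock or the plasma, with antibody signal as the property at risk. The virophages would warn me off the freezer and the mosquitoes off the block, so analogy alone can't choose. What decides it is a fact about raw grass: that short heating can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because the glycans precipitate with linked proteins. I'd report too little of exactly what I'm after.

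I'll take the cold route, with five minutes on ice, 15 minutes at 4,000 × g and 4 °C, and a low-binding 0.2 µm filter. Single-use aliquots will be snap-frozen for −80 °C and thawed on ice just before coating, since the enzyme survives. I'll heat one extra set of no-enzyme controls, and use the block in future only where they match the unheated set within replicate variation.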